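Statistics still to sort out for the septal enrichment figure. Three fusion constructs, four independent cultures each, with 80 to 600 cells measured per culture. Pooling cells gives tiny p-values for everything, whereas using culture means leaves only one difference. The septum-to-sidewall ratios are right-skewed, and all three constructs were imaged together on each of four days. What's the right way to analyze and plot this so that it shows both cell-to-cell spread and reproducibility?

Use the culture as your replicate, include day as a block, and show the data as a SuperPlot. Pooling treats related cells as independent, which explains the tiny p-values.

Log-transform each cell's ratio to reduce the skew, then average within each culture, giving 12 values. Fit an ANOVA with construct and day as factors and no interaction (repeated-measures one-way ANOVA matched by day in Prism). Follow with Tukey's test for all pairs, or Dunnett's for a prespecified reference. Blocking removes shared day-to-day variation, so it may recover differences that an unpaired analysis missed. Weight cultures equally, since even 80 cells usually gives a reasonably precise mean. A mixed model including day and a random culture effect should agree, and is mainly useful for adding covariates such as cell length.

Plot cells as faint points or violins on a log axis, with a reference line at 1. Overlay the four culture geometric means, colored by day and connected across constructs. Report back-transformed fold differences with 95% confidence intervals, and give n = 4 cultures and the cell counts in the legend.

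If only one difference remains, report that. The other intervals will show how large a difference you could have missed.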